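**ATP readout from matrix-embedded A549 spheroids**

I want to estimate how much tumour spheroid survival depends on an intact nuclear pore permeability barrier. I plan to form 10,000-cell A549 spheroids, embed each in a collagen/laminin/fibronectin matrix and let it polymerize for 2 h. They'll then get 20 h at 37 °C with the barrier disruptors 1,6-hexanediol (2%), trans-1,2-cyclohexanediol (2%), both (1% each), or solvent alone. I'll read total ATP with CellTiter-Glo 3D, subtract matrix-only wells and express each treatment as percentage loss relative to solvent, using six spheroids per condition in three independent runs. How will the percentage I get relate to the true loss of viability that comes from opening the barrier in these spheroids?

I picture a cell in the spheroid as 2% diol, roughly 170 mM, arrives. The matrix barely delays such small molecules, and within minutes of their arrival its nuclear pores loosen. At the same time, its membranes are perturbed, other protein condensates dissolve, and kinases and transcription are impaired. It then endures this for twenty hours.

Could those other injuries be minor? They would have to cost little ATP compared with pore leakage, yet they occur at the same concentrations and could plausibly cause most of the loss. The solvent wells experience none of them, and agreement between the diols proves little because they share side effects.

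At lysis, my cell may also be alive but arrested and ATP-depleted, while control cells have kept growing. The assay counts that shortfall as death.

I therefore expect the percentage to overestimate barrier-dependent loss of viability, probably substantially, and would report it as diol-induced ATP loss. I would try a brief pulse and washout, verify leakage with a nuclear reporter, compare equimolar 2,5-hexanediol as a weaker disruptor, and measure death directly. Even that control is imperfect, so attributing death to pores needs an independent perturbation, such as acute Nup98 depletion.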